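Swabbing is meant to tell you how many live bacteria sit on a surface. I've been reading that it nearly matches direct contact with growth gel on steel, but falls far short on copper, probably because damaged cells don't survive the rubbing and rinsing. Trusting it there flatters the copper. What I take from this is that a calibration quietly assumes that the next material will behave like the last.

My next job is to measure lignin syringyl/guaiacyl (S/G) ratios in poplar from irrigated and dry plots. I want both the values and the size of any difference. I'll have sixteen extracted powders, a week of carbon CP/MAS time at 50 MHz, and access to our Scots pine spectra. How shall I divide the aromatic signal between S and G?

If I scaled the pine at 148 ppm and subtracted it, I too would be carrying a reference across materials, and building the first one's habits into my answer. Pine would be my steel, poplar my copper, and the G lineshape my assumed recovery. The match is only in the reasoning, as nothing gets injured here. The loss would be arithmetical, with pine's shoulder at 153 ppm probably taking real S away. I'd understate both the ratios and any irrigation effect.

Subtraction can give about half the S/G, with a squeezed range and only the rough order intact, so I'll fit peaks instead. S goes at 153 ppm, and G at 148.5 and 146.5. I'll tune positions, widths and shapes on one typical powder, lock them for all sixteen, and free only the amplitudes. My ratio will be S area over total G area. Since labs don't all see the same thing, I'll check two powders from each treatment by HSQC.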